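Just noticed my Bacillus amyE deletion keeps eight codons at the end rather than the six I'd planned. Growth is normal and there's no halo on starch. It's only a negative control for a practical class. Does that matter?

No, that's fine. Two extra codons won't restore amylase activity when the rest of the gene is gone, and normal growth with no halo is exactly what your negative control needs.

Update the strain record with the actual junction and use it as it is. For the class, put it on the same starch plate as the parent, a few centimetres away so that the parent's halo doesn't reach it, and have students read the plates soon after adding iodine, as the colour fades.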